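## LB plates can miss most ampicillin survivors

In at least one uropathogenic *E. coli* strain treated with ampicillin during exponential growth in M9-glucose, LB agar recovers roughly 50-fold fewer survivors than most probable number (MPN) counting in liquid M9. Imaging of regrowth agrees with MPN.

The usual approach is to compare colony counts, assuming equal recovery across conditions. That can greatly inflate an effect. When growth is slowed with 80 g/L α-methylglucoside, plates and imaging agree. The additive therefore raises survival several hundredfold by plating, but only a fewfold by imaging.

The missing survivors are lost largely during recovery after drug washout. The mechanism is unproven: possibilities include fragile, wall-damaged cells, the shift to rich medium, or simply stress from the agar itself.

## Do not assume slow growth makes plates reliable

This dose of α-methylglucoside also adds about 0.4 M solute, so the agreement could reflect osmotic protection rather than slow growth. Plates also indicate more killing than imaging in LB-grown cultures, although that comparison sets colony loss against lysis. With other strains, antibiotics or ways of slowing growth, validate plates before relying on them.

## Count survivors in liquid

By default, count ampicillin survivors from minimal medium by MPN. Serially dilute 50 µL of washed cells into 450 µL of drug-free treatment medium, in triplicate in 48-well plates. As a starting estimate, incubate for several hours of lag plus about 28 doublings, limiting evaporation.

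Triplicate MPN is imprecise, with about fivefold error, so it resolves only large differences. Where possible, confirm survival by imaging regrowth after washout, although this needs microfluidics and changes the treatment environment.

## Decide whether to keep your plates

For each condition, split a washed sample between your usual plates and MPN, before and after treatment. Resolve any pretreatment disagreement first, and add wells for borderline results.

If treated counts agree within about fivefold in every condition, a large undercount is unlikely, so keep using plates. If MPN is about tenfold or more higher only after treatment in any condition, confirm with independent cultures and use MPN for every condition you compare.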